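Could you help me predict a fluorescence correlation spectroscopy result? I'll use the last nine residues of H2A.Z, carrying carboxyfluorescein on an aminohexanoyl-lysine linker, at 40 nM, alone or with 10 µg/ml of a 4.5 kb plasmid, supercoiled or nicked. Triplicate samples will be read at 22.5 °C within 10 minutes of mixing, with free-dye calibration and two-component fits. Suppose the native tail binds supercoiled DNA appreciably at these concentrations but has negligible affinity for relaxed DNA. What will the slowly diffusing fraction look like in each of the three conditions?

The slow fraction reports labelled peptide travelling with plasmid. Your DNA is about 3.4 nM in molecules, or 15 µM in base pairs, so there is ample DNA for 40 nM peptide unless binding needs rare sites. The plasmid should diffuse tens of times more slowly than the peptide, which a two-component fit separates easily.

The main uncertainty is whether the labelled peptide behaves like the native tail. Carboxyfluorescein adds roughly two negative charges to a short, lysine-rich sequence, which could weaken binding. However, the spacer holds the dye away from those lysines, and the label would have to cut appreciable binding to a few percent to hide it. Some weakening is more likely than complete loss. The anionic dye is also a poor intercalator, so it is unlikely to create binding to nicked DNA.

Brightness can also distort the fraction, since components are weighted by brightness squared. Quenching near guanines would shrink the slow component, while several peptides on one plasmid would inflate it. Either changes its size without creating one where nothing binds.

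I'd expect essentially no slow fraction for peptide alone, a clear slow component with supercoiled plasmid, and a value near the peptide-only baseline with nicked plasmid, since a nick releases the supercoiling. The fits may assign a few percent to the slow component even in the negatives. Treat the supercoiled value as an apparent bound fraction, and use competition with unlabelled peptide if you want to relate it to native affinity.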